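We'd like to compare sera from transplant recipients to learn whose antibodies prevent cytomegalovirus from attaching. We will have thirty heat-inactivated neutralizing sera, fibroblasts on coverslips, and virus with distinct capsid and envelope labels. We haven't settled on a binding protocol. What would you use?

Attachment here has stages, and measuring only the first of several overstates how many cases finish. Protein designers know this from molecules that fold stably yet scarcely bind their targets. The standard assay on ice probably sees mostly preliminary tethering, so sera that prevent firm binding could be scored negative.

Don't accept unchanged cold binding as proof that attachment is spared. An inhibitor can pass unnoticed on ice and halve retention at 37°C, though whether sera do so needs checking. Alongside an hour on ice, run 20 minutes at 37°C, then 100 minutes in fresh medium with the same serum. Compare total particles per cell with a seronegative control, and score envelope-free capsids separately before calling any serum's action post-attachment.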